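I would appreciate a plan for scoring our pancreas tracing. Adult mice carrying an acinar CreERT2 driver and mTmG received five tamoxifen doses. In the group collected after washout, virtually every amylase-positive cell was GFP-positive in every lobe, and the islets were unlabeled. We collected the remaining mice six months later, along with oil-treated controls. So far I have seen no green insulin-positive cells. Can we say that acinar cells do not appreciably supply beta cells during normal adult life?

Most people would first count GFP-positive cells among insulin-positive cells and take the answer at face value. Here that is right.

A missing fate becomes misleading when a brief pulse recombines only a minority of the starting population. Rosa26 reporters can then differ more than tenfold, as with Wnt2-CreERT2, where bright mTmG marks far fewer cells than R26R-EYFP. That situation calls for comparing reporters. Your baseline tissue, however, shows virtually complete acinar labeling, so another reporter would have almost no additional cells to mark.

Sample islets throughout each pancreas and stain for insulin and nuclei. Use confocal stacks so that green membranes from neighboring acini are not assigned to beta cells. For each mouse, divide double-positive cells by all insulin-positive cells, then compare the six-month group with the baseline and oil-treated groups.

If labeling stays at background, report how many mice and cells you examined, and conclude that acinar cells make no appreciable contribution to beta cells over this period under normal conditions.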